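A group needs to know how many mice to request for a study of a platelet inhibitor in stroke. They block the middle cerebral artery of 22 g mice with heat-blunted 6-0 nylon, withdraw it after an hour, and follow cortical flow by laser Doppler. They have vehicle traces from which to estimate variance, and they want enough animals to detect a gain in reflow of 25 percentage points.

Sample size depends on a feasible effect, so begin with how reflow arises. Define F = 100 × signal / preocclusion baseline. After withdrawal, approximately F = 100 − T − N, where T is flow lost to thrombosis and N is all other loss. A drug removing a fraction e of the thrombotic loss gains eT, which cannot exceed 100 − F.

Bare nylon obstructs mainly mechanically, so T is small and F can exceed 80 unaided. That leaves under 20 points, and no number of mice will reveal a 25-point gain.

It follows that T must increase, which calls for a surface that activates platelets. Dip the blunted, disinfected filament repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry it, aiming for about 5 µg. Calibrate by dividing a batch's dry mass gain by its filament count. Expect F to fall to roughly a third of baseline.

Because the evidence is preliminary, pilot coated against bare filaments of equal diameter under vehicle. If the deficit persists, calculate animal numbers from the coated group's variance.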